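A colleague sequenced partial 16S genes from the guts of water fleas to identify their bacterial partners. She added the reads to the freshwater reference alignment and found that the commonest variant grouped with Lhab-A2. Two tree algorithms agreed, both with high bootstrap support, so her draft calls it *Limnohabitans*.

The genus is not yet established. Both algorithms used one alignment and would share its errors, and Lhab-A2 appears to lump *Limnohabitans* with a lineage near *Polaromonas*. She should remove the gaps and realign her reads together with references spanning the tribe and nearly complete sequences from cultured members of every neighbouring genus. She should then build trees at full length and trimmed to her region, checking which branch her variant joins. Unless it stays with *Limnohabitans*, with support and no conflicting probe sites, the draft should say "Comamonadaceae, Lhab-A2".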